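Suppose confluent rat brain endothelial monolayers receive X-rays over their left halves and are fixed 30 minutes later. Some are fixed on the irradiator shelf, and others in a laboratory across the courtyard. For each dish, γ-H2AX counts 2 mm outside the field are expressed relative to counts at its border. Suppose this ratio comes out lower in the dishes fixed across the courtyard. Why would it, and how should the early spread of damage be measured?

Start with what each count contains. The distant count is background B plus an induced response D. The border count is B plus an induced response E. Shams estimate B, so subtraction and division give

R = (distant count − B) / (border count − B) = D/E.

Moving these cultures before fixation lowers the distant signal relative to the border. A carried dish therefore yields kR, where k is below one. Mixing might dilute messengers that relay the response between cells, or a temperature change might slow it, but neither explanation has been tested.

Can a carried sham supply k? Its induced response is zero, and zero multiplied by k remains zero. It supplies only B. Dividing by the border cannot remove k either, because the ratio itself has changed.

Carried dishes thus provide one number with two unknowns, and reading it as R understates early spread. To obtain R directly, remove the journey. Hold every dish motionless where it was irradiated, warmed and in CO2-independent medium, and fix it there at 30 minutes.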